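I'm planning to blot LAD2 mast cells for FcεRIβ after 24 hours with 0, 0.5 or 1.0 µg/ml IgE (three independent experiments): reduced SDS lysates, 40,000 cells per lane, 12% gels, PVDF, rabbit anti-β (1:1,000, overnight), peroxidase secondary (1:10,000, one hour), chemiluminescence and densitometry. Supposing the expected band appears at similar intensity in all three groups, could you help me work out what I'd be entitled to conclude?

Similar bands imply similar amounts of protein only if the signal responds to changes in amount. A saturated band could flatten a real increase, and one barely above background could hide it in noise. However, 40,000 cells supply very roughly several micrograms of protein, an ordinary load for a line that expresses FcεRI. Concealing a twofold change would take severe compression, which is unlikely for a clear band in an unclipped exposure. Half and double loads of one lysate would confirm the working range.

The other consideration is what the lysate represents. SDS extraction pools β chain from the plasma membrane and internal compartments. IgE raises surface FcεRI largely by stabilising receptor at the membrane, and this need not produce a measurable rise in total β if much of that chain is intracellular. A flat blot is therefore compatible with a normal response to IgE.

The supported conclusion is that 24 hours with 0.5 or 1.0 µg/ml IgE produced no detectable change in total FcεRIβ per cell in LAD2 cultures. With even loading and transfer, this argues against a large change, although a modest one, roughly 20 to 30%, could escape densitometry. It does not establish that surface receptor, β localisation or turnover was unchanged. Flow cytometry for surface FcεRIα, using an antibody that IgE does not block, would be needed for the further claim that surface receptor rose while total β held steady.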